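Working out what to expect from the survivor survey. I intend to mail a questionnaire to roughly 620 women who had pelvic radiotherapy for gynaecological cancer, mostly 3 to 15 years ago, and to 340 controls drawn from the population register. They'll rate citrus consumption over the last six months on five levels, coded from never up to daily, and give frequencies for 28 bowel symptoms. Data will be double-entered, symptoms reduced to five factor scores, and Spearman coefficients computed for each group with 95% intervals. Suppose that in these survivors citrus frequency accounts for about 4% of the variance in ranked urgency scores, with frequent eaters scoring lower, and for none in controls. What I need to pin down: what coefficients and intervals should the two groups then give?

I start from the fact that Spearman's coefficient is the correlation between ranks. Explaining 4% of ranked variance gives a magnitude of 0.20, and because citrus is coded upwards while frequent eaters score lower, the sign is negative.

What else differs between the groups? Controls probably have less urgency and more tied scores, so I cannot assume that coarse measurement weakens both correlations equally. That could matter if I were comparing underlying biological effects. Here, though, the 4% already describes the ranked scores, and a null association stays null, so I need no further discount with ties handled normally.

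Survivors may also avoid citrus because it provokes urgency, which would have no counterpart in most controls. That is plausible and would prevent me from claiming protection, but it changes the explanation for the correlation without changing its value.

Non-response could shift the coefficient if replying depended strongly on citrus intake and urgency jointly. I see little reason to expect that, so its main effect should be wider intervals.

Using Fisher's transformation, I expect about −0.20 in 620 survivors, with a 95% interval of roughly −0.27 to −0.12, and about zero in 340 controls, with an interval of roughly −0.11 to +0.11. If, say, 70% reply, those widen to roughly −0.29 to −0.11 and −0.13 to +0.13. The observed estimates will scatter around these centres, but the survivors' interval should exclude zero and the controls' should usually include it.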